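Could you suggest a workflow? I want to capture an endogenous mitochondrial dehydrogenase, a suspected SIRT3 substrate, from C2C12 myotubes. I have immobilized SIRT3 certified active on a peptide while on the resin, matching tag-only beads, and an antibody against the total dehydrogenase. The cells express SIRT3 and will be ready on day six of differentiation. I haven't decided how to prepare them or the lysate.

The usual fear is that immobilization ruins the bait's fold, but its activity on the resin answers that.

Your beads will, however, be second in line: the same enzyme gets to the target first, inside the cell. Because the group being removed often supplies part of an enzyme's grip, a target that has been through the reaction can be hard to catch. Myotube SIRT3 may therefore leave you a dehydrogenase that blots beautifully and hardly binds, which you would read as no interaction. The precedent is a single, different sirtuin and prey, so build the test into your workflow.

Restrain the sirtuins while the myotubes are intact, since a lysis additive cannot reacylate anything. On day five, put half the dishes in 10 mM nicotinamide and half in vehicle, and harvest 24 hours later. That is a starting exposure, to be changed if the cells suffer, the target dwindles or its acylation fails to rise.

Lyse for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl and 1% NP-40, with 10 mM NaF, 10 mM sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Clear at 14,000 × g for 10 minutes. Rotate 500 µg with 30 µg of bait or control beads overnight at 4°C, omitting NAD⁺, and wash five times. If my suspicion holds, pretreated myotubes should yield more bound protein per unit of input than the vehicle dishes.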